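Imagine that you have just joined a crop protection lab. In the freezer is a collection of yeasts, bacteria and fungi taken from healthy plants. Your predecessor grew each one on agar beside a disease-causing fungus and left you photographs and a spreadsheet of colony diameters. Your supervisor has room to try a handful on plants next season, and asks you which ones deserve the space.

You will be tempted to sort that spreadsheet. But a diameter tells you how far the fungus got, and leaves open whether it is still alive. A stalled colony can recover, and a wide one can be lysed after it has spread. Sorting by size could lose you most of your killers.

So set the plates up again, with at least three per pairing. Use two or more pathogen strains, because what kills one may spare another. Grow each strain alone, and also beside a non-antagonistic isolate. Even that idle neighbor can cost it something like a fifth of its diameter. If you have filamentous candidates, pair the pathogen with itself too, which can nearly halve growth. Your own controls set the baselines.

Measure before the controls touch the rim. Inhibition is 100 × (C − T)/C, with C the diameter alone and T the diameter in coculture. Watch for paling, a hint of lysis that may need ten days or so to show.

Now comes the part to underline. From every plate, controls and unimpressive ones included, cut an equal plug of pathogen at a consistent position, clear of the antagonist, and put it on fresh medium. Let the controls grow well, which takes about two weeks for a slow species. Vitality is 100 × treated regrowth/control regrowth, leaving out the plug. Zero suggests death, and about 100 means the effect was reversible. Check that replicates agree, and flag plugs that sprout the antagonist, since it may still be suppressing a living pathogen.

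Tabulate both scores by strain. Favor isolates that stop or sharply cut regrowth in one strain and beat the inactive neighbor against the rest. Then add other killers and your best reversible inhibitors. There is no validated weighting, and if everything regrows normally, you rank on inhibition.

Finally, check identity and safety, because some killers cause plant disease themselves. Take both types to plants, ideally against a natural mixed pathogen population. We don't know that killers protect better, and agar cannot reveal induced host resistance.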